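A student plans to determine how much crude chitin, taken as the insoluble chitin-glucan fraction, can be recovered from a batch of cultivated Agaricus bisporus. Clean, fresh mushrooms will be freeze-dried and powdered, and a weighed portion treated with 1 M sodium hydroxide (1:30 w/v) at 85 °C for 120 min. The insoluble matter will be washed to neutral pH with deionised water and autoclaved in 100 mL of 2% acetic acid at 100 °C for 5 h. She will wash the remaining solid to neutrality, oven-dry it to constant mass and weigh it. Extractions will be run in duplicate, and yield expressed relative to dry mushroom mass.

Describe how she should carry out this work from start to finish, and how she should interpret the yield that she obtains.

The method works by dissolving other material away from the chitin-glucan. Dilute alkali removes protein, saponifiable lipid and alkali-soluble polysaccharides, while dilute acetic acid removes any chitosan and other acid-soluble matter. Alkali could lower recovery by converting chitin to acid-soluble chitosan, but extensive conversion needs roughly 40 to 50% sodium hydroxide. At 1 M, about 4%, and 85 °C for two hours, that loss will be small. Glucan remaining in the solid belongs in the result, because her definition of crude chitin includes it.

She should proceed as follows.

1. Freeze-dry a representative sample to constant mass, grind and mix it, and keep the powder in a desiccator.
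2. Accurately weigh two portions, for example 3.00 g each, and process them separately.
3. Wearing gloves and eye protection, add 30 mL of 1 M sodium hydroxide per gram (90 mL for 3.00 g) and stir, covered, at 85 °C for 120 min.
4. Cool, centrifuge and wash the pellet with deionised water until the washings are neutral, taking care to retain fine particles.
5. Transfer all the solid into 100 mL of 2% acetic acid and autoclave at 100 °C for 5 h in a loosely capped vessel.
6. Cool, collect the solid and wash it to neutrality again.
7. Dry it in a preweighed dish at about 60 °C, cooling in a desiccator before each weighing, until the mass is constant.

For each portion, the percentage yield is 100 × dry residue mass ÷ dry powder mass. For illustration, residues of 0.42 g and 0.48 g from 3.00 g portions would give 14% and 16%, with a mean of 15%.

She should report both values and their mean as the yield of crude chitin, meaning the insoluble chitin-glucan recoverable from this batch by this procedure. A yield of 15% would mean 150 mg per gram of dry mushroom.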